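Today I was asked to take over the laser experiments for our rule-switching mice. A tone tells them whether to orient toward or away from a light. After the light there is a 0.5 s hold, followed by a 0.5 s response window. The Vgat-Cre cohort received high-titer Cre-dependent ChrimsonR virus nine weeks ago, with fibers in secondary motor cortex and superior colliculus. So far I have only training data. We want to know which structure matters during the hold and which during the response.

My first impulse is to type in 40 Hz, as I would for channelrhodopsin-2. But driving these inhibitory cells that fast can keep cortex quiet after the laser stops, well beyond what channel or synaptic decay predicts. A structure needed only for responding would then seem necessary during the hold. Tapering is meant for rebound, so I won't rely on it here. My main task is to find the lowest rate that silences each site.

I'll begin with 10 Hz for cortex and 20 Hz for colliculus, which tends to be incompletely suppressed below that. Pulses will be 2 ms at 635 nm, with 2 mW at the patch cable tip. The evidence behind those numbers is narrow, and I have to measure the residual inhibition myself.

That means awake mice with matching expression time, and an optrode with its fiber ending 200–300 µm above the recording tip. At each site I'll collect roughly 20 repeats each of 5, 10, 20 and 40 Hz. Every repeat gets about 4 s of baseline, 0.5 s of pulses and several seconds of darkness.

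For units that slow down, suppression is 1 − (firing during pulses / baseline firing), taking the rate over the whole train. I'll also measure spikes in the gaps, rebound and recovery time. The lowest nearly silencing rate wins, as long as recovery uses very little of the response window. Persistent inhibition sends me lower, and breakthrough firing sends me higher. If neither works, I'll explore power and width.

Should both sites share a laser, I'll use the slower setting, describe the other site as partly silenced, and compare only with single-site trials at that setting. I must also note that collicular GABAergic cells can inhibit distant areas.

Finally, I'll mix in trials lit during the intertrial interval. Choices should stay the same, but I'll still need the recovery recordings to argue that hold and response were separated.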